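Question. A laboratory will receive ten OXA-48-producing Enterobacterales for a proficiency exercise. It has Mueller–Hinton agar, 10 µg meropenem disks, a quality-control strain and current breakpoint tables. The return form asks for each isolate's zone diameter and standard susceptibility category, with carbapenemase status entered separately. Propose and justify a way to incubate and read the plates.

Model answer. Inhibited growth must be judged at some fixed time, and a fixed limit can make a sluggish response look like none. Impatiens tissue, for example, seems untransformable after three days with Agrobacterium although six days succeed. Among OXA-48-like producers, colonies within a meropenem zone may emerge only by 40 hours, so a clear overnight zone cannot settle a heteroresistance screen.

The error arises when an early observation stands in for eventual capacity. This form, however, requests standard categories, whose breakpoints are calibrated against diameters at the standard time. That reading is the very quantity wanted, and a 40-hour diameter would have no valid interpretation.

The laboratory should therefore inoculate from 0.5 McFarland suspensions, apply the disks, and incubate overnight under its standard's conditions, reading at about 18 hours. It should confirm that the control is in range, measure the zones by the standard's rules, and report the categories without further incubation.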